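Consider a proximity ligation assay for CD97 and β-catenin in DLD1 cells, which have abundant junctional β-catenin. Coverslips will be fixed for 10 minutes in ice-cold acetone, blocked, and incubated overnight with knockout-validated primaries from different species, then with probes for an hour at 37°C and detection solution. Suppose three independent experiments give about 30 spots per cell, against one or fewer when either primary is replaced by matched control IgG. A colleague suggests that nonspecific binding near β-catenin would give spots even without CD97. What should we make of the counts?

Let's start with what a spot needs: two probes within roughly 40 nm, followed by ligation and amplification. With β-catenin packed along junctions, a stray antibody landing there could easily find a partner, so our colleague's mechanism is reasonable.

But we have measured it. When control IgG replaces anti-CD97, the β-catenin antibody, both probes and the crowded junctions are all still present, and we get at most one spot against 30. Nonspecific binding would need to be about thirty times greater for anti-CD97 than for matched IgG. A particular cross-reaction could do that, but knockout validation makes it unlikely. Nor is saturation flattening the comparison, since 30 spots, each under roughly a micrometre across, are readily resolved in a cell.

Now let's ask how close real CD97 would be by chance. As a rough estimate, 100,000 β-catenin molecules over 300 µm² of lateral membrane gives about 300 per µm². A circle of 40 nm radius covers 0.005 µm², so it contains one or two. CD97 sharing that membrane could therefore give spots without binding β-catenin. That limits our claim to proximity, but those spots still require CD97.

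We should read the counts as specific, reproducible proximity between CD97 and β-catenin, about thirtyfold or more above background. The IgG control and validated antibodies answer the colleague's objection, and we would expect CD97 knockout cells to fall to around background. Claiming direct binding would need separate evidence.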